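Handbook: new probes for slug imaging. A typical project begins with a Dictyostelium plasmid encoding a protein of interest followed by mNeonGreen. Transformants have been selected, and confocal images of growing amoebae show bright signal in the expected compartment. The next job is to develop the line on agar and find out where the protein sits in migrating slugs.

1. Revisit the design first. With its own C-terminus free, mNeonGreen can shine during growth yet lose most of its fluorescence in slugs, possibly through degradation.
2. If the partner tolerates an N-terminal tag, clone mNeonGreen, linker, partner, stop codon. This covers the suspect end.
3. Use Achilles when the tag must come last or stand alone, because it stays bright. Excite at 488 nm with a GFP emission filter.
4. Consider coaA for more even expression than act15, but expect no rescue from changing promoters.
5. Compare both orientations with an Achilles fusion, matching vector, promoter and settings. Results vary between labs, and rescue by reversal is established only for Lifeact.
6. Measure background-subtracted intensity in growing cells and both ends of about ten slugs per construct. Divide the slug median by the growing-cell median. A value far below that of Achilles implicates the tag or its position.
7. Inspect whole slugs before adding unlabeled cells, since rare bright cells can mimic sparse labeling. Check for aggregates and confirm localization with an independent marker.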